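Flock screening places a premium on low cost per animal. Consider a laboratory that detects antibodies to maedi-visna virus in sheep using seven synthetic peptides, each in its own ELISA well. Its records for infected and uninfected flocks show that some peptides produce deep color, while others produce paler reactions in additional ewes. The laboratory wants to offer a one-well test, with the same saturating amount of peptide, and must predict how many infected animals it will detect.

A prediction made by adding the seven readings, or counting every ewe positive in any well, will usually be too optimistic. A mixed coating typically gives less color than the animal's best peptide. Among N equally represented peptides, the chance that a neighbor is identical is about 1/N, which probably leaves more antibodies attached by one arm and easily washed away, however abundant the antigen. Deep reactions usually remain positive, whereas pale ones may vanish.

The coating should therefore begin with strong, frequently recognized peptides, ideally from several proteins, each at the total concentration divided by N. Because laboratories disagree about small mixtures, every candidate is tested beside separate wells with identical sera and reagents. Each serum's no-peptide background is subtracted, and uninfected sheep supply a cutoff for each mixture.

Retention equals mixed signal divided by best individual signal and is estimated separately for weak reactors. Animals whose best signal lies below the cutoff divided by typical retention are vulnerable. Moderate peptides are added only when they recover more animals than they sacrifice at equal specificity. Independent sera then provide the final comparison with separate wells and the best single peptide.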